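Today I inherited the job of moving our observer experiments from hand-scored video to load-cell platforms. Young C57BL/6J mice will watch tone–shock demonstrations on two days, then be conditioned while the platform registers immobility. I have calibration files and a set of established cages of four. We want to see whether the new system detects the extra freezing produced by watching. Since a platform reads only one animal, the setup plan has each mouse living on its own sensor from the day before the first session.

Living on a sensor means living alone, and that changes the learning I am trying to detect. C57BL/6J observers isolated from 24 hours before watching freeze less when their own conditioning comes, even though a spell alone is often used to encourage social interest. That will hold however I record immobility, and I might wrongly blame the platforms for a weak signal.

I will take baselines in short individual visits instead. The mice will keep the companions they have had for at least two weeks, move together into clean cages the day before observation, and rejoin one another overnight between demonstrations. Their only solitary holding will be about 15 minutes between the last demonstration and conditioning.

Controls watching tone-only demonstrators will get the same housing, priming and platform visits. I will express immobility as a percentage of scored tone time, leave out the shocks, and check the sensor threshold against simultaneous video.

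I should remember that the housing finding has a narrow evidence base. If we ever need continuous individual recording, I will first test whether the observer-minus-control difference changes between grouped and singly housed mice.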